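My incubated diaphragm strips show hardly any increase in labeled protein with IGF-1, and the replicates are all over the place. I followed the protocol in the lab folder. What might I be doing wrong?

My best bet is that the strips are damaged or short of oxygen, which would explain both the weak response and the scatter. I haven't seen your lab's protocol, so compare it with these conditions. Cut parallel to the fibers, leaving rib at one end and central tendon at the other, and handle only those attachments. Pin the strips at resting length in Krebs-Henseleit buffer with glucose and plasma-level amino acids at 30°C, gassed continuously with 95% O2/5% CO2. Allow 30 minutes of recovery, and discard any that look opaque or bunched up.

Next, suspect the IGF-1, which sticks to tubes and tolerates repeated thawing poorly. Use a fresh aliquot at 50 to 100 nM with 0.1% BSA, starting 30 minutes before labeling. Keep insulin and serum out of the buffer, and fast mice for about four hours to lower the baseline.

The third possibility is the measurement. The real increase may be only 20 to 50%, so uneven timing or leftover rib and tendon can hide it. Stagger the starts, trim before freezing, and normalize to protein. For puromycin, use 1 µM for exactly 30 minutes and avoid saturated exposures. For labeled phenylalanine, include about 0.5 mM unlabeled phenylalanine to steady the precursor pool, and wash the precipitated protein thoroughly.

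To tell these apart, give neighboring strips from each of three animals vehicle, fresh IGF-1 or 100 nM insulin, then measure both labeling and phospho-Akt. If only insulin works, the IGF-1 is at fault. If neither raises phospho-Akt, suspect the tissue or buffer. Any lysates you have left are worth probing first. If signaling rises without more labeling, check the measurement and amino acid supply. Failing that, try high-glucose DMEM alongside your buffer, since even supplemented Krebs can support signaling without a detectable rise in synthesis in stretched EDL, though this may not apply to IGF-1 in diaphragm.

Should the scatter persist, switch to intact hemidiaphragms from young mice, or paired soleus or EDL muscles if your question allows, as these avoid most cutting damage.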